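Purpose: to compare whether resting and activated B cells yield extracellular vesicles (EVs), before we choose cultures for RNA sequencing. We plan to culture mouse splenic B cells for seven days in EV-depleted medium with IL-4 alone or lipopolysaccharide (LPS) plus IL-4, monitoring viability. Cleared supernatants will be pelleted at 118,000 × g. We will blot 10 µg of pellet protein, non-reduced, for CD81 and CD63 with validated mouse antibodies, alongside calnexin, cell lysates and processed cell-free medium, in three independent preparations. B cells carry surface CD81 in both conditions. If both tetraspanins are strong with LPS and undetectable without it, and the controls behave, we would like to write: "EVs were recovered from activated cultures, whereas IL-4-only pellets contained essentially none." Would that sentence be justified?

The proposed sentence concerns vesicles of any kind, whereas the blot measures two proteins in a fixed mass of pellet. The inference holds only if any EVs from IL-4-only cultures would have carried detectable CD81 or CD63.

Several possible failures are already covered. Validated antibodies, non-reducing conditions and positive lysates make a technical false negative unlikely. Processed medium tests for signal contributed by the medium, while calnexin and viability monitoring address gross contamination by cell debris. Three preparations establish reproducibility. Strong bands with LPS would therefore reasonably support recovery of tetraspanin-bearing EVs from activated cultures.

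The negative result requires more. Surface CD81 in both conditions suggests that vesicles from either culture ought to carry it, but presence on a cell does not guarantee export. Proteins are sorted into vesicles selectively, and activation can change both that sorting and the balance between endosomal release and plasma membrane budding. CD63 is subject to the same effects, so it is not an independent safeguard. Resting cells could release vesicles poor in both markers and give exactly the predicted blank lanes.

Equal loading does not resolve this. An IL-4-only pellet that supplies 10 µg of protein contains something, and the blot does not identify it. It could be mostly residual medium protein and aggregates, or it could include many vesicles of a different composition. Abundant non-vesicular protein could also dilute ordinary EVs below detection. Moreover, LPS drives proliferation, so seven-day cultures will probably differ greatly in cell number, and a signal per microgram gives no yield per cell.

Thus, near-absence of EVs and release of marker-poor EVs both fit the result, with all controls behaving. The distinction affects the sequencing decision, because marker-poor vesicles may still carry RNA, and discarding them would remove the resting comparison.

The sentence would not be justified. The supported wording is: "CD81 and CD63 were detected in pellets from LPS plus IL-4 cultures but were undetectable in IL-4-only pellets at equal protein loading." Before excluding the IL-4-only cultures from sequencing, both pellets should be examined for membrane-bounded vesicles by electron microscopy, using material from matched viable cell numbers alongside the processed medium blank.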